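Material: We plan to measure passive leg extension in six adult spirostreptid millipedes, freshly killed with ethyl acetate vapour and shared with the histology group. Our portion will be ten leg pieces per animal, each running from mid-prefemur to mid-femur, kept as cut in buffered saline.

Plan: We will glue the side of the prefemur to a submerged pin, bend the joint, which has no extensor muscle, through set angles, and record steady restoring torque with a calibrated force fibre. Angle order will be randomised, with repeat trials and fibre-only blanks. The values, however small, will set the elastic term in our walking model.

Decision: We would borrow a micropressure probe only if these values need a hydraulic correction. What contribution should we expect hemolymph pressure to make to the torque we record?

Our pieces run from mid-prefemur to mid-femur and are kept as cut, so the hemolymph space opens into the bath on both sides of the joint. Hydraulic extension needs the pressure inside the leg to exceed the pressure outside. A living millipede could maintain such a difference through its connection to the trunk, but our pieces have neither that source nor a closed compartment to hold pressure.

Bending the joint will displace a little fluid, which could briefly raise the internal pressure as it moves past the muscle. Over such a short distance, with two open ends, we expect that to dissipate quickly. Even if tissue or clotted hemolymph narrowed the openings, it should mainly slow the settling, and we are recording steady torque. Trapping fluid would require an effective seal at both ends. Glue would be the obvious way to create one, but we are attaching the side of the prefemur, which leaves the cuts clear.

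The depth of the saline does not supply a pressure difference either, since it acts equally inside and outside the joint membrane. Submersion also removes the meniscus at each cut that could otherwise produce capillary pressure. These points hold even if the torques prove tiny, because at equilibrium there is no sustained pressure difference to compete with the elastic forces.

What we record should therefore come from the joint cuticle, its membrane and the remaining passive tissues. The lack of an extensor muscle does not change that reading. It leaves open whether pressure helps extend the leg during walking, but that would be a separate term in the model, and probing these pieces could not tell us its size. For the elastic term, a preparation with the pressure released is what we want.

We can be very confident in expecting effectively zero contribution from hemolymph pressure to the steady torque. We should go ahead as planned, with no hydraulic correction and no need to borrow the probe.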